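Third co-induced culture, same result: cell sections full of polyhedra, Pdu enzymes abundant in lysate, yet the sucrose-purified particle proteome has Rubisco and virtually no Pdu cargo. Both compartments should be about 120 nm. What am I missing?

Your purification is probably selecting for carboxysomes. Alpha-carboxysomes and Pdu compartments need not co-purify, even with equal diameters and shared shell proteins. Why is unclear, so a blended protocol may not recover both. Split the culture before lysis, run your prep and the standard Pdu prep unchanged, and assay Rubisco and diol dehydratase in both.

For Pdu, lyse gently with lysozyme and DNase in Pdu buffer (50 mM Tris pH 8, 500 mM KCl, 12.5 mM MgCl₂, 1.5% propanediol) mixed 2:3 with B-PER II. Clear at 12,000 × g for 10 minutes, then pellet at 20,000 × g for 20 minutes.

To trace discarded or broken particles, blot equal proportions of every gradient fraction, pellet and supernatant for Pdu shell, Pdu cargo and Rubisco, with a Pdu-only culture processed alongside. If that control also loses its compartments, blame the prep.

If neither prep recovers Pdu cargo, it may never be packaged. Immunogold on sections would test this, and lower carboxysome induction may help.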